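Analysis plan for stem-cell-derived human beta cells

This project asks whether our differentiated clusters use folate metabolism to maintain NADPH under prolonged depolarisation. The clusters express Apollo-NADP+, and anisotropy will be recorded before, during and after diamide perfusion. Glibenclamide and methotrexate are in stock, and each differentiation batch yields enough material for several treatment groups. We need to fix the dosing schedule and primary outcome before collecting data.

Methotrexate will be added only for the final hour of an uninterrupted stress period. Giving it throughout could conceal folate dependence, possibly by inhibiting NAD kinase before the NADP+ pool expands. Brief stress might produce no adaptation.

A pilot will start from the zebrafish conditions of 20 µM glibenclamide for eight hours and 50 µM methotrexate, since timing must be re-established for these cells. Each batch will include late vehicle, continuous methotrexate, unstressed controls and final-hour 200 µM UK5099 to demonstrate slowing.

We will record five minutes of baseline, five of 10 mM diamide and ten of washout, confirming saturation and control recovery. Phases will be fitted independently with free plateaus. The primary outcome is anisotropy at 20 minutes minus that at 5 minutes, because recovery may become incomplete without slowing. Half-time, relative to each cluster's own recovery, is secondary. Baselines, oxidation kinetics and an unresponsive sensor will be checked.

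A stress-specific deficit after late dosing will be retested with LY345899. The proposed mechanism is unproven and requires NADP pool measurements.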